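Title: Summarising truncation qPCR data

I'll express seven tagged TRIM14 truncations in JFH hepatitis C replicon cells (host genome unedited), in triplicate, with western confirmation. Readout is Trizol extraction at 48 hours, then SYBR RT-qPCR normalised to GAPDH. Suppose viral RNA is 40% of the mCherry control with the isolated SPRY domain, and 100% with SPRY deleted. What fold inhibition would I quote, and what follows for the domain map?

My first thought is that these cells retain their own TRIM14. Its baseline effect is also present in the mCherry control, so it divides out, but cooperation with an introduced fragment would not. Could SPRY be borrowing the missing domains from the native protein? TRIM proteins associate mainly through their coiled coils, which isolated SPRY lacks, and an overexpressed fragment probably outnumbers the endogenous protein considerably. Cooperation would have to explain most of a 60% reduction to change my reading, and the construct best equipped to pair up, the SPRY deletion, does nothing. I think that explanation is unlikely, although claiming strict independence would require knockout cells.

I also wonder whether the constructs differ in abundance or in the burden they impose. An absent deletion protein would look inactive, but the western covers that, provided expression is broadly comparable. mCherry accounts for general transfection and expression stress. For normalisation alone to create the result, SPRY would have to raise GAPDH 2.5-fold, about 1.3 cycles at equal RNA input, which is unlikely and would show in the raw Ct values.

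I would therefore quote 2.5-fold inhibition for isolated SPRY (100/40), equivalent to a 60% reduction in viral RNA, and 1.0-fold, meaning no inhibition, for the SPRY deletion. I would map the activity to SPRY, which is necessary and sufficient for inhibition in this replicon overexpression assay, with the B-box and coiled coil dispensable in the introduced construct. Whether SPRY retains the whole activity depends on how it compares with full-length TRIM14.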